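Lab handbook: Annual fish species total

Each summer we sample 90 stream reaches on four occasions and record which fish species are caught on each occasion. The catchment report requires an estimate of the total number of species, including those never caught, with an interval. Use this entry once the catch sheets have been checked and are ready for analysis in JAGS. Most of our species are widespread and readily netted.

Ninety reaches sampled four times leave few catchable species unseen. For data-augmented occupancy models in JAGS with Beta(0.001, 1) inclusion, such completeness brings the worst R-hat for richness N (over 1.5, possibly infinite), because the inclusion indicators mix extremely slowly.

1. Run a pilot with that prior and dnorm(0, 0.2) on logit-scale community means, giving a standard deviation near 2.25. These choices restrain excessive upper limits.
2. Average [1 − ψ(1 − (1 − p)^4)]^90 across the fitted distributions of occupancy ψ and detection p. This missed fraction tells you which difficulty to expect.
3. When it is negligible, give chains different initial indicators and plot each trace of N, since a shared flat line can mimic precision.
4. Evaluate hyperparameters separately, because they often converge when N does not. Record persistent sticking in the report, as extending the run may not remove it.
5. When the fraction exceeds about 15–20%, treat N only as a warning of possible omissions. Sparse catches mix more readily but yield wide, often inflated totals.
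6. Cap N at the regional fish list and compare priors and covariates, because convergence does not establish accuracy.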